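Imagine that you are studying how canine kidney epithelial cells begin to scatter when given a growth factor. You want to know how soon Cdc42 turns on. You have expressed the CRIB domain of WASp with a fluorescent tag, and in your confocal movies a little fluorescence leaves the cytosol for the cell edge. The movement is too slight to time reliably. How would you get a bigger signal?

Most of us would put a second binding domain right next to the first, but with WASp CRIB that extra avidity can ruin the baseline. Although the trick works for rhotekin, the WASp tandem is already on the plasma membrane in unstimulated HeLa cells, even with a weak promoter. You might mistake that rim for active Cdc42, and you probably have less room to see a rise. Perhaps doubling strengthens weak lipid binding. That idea is untested, and the observation is a qualitative one from a single construct, so let your own cells decide.

Begin with three designs. Keep your single domain, make a sandwich with the fluorescent protein between two domains, and attach one domain to dimericTomato. Those last two are the ones to remember, because they partly prevent the resting rim and move better than the single domain.

Next, look at each before you stimulate, alongside free fluorescent protein. If a design draws a strong outline, put it aside.

Now pick dim cells, since spare sensor masks movement. Use rapamycin to bring the ITSN1 catalytic region to the membrane, and film for about five minutes. Subtract background and calculate cytosolic loss as 100 × (1 − after/before). Expect something like a seventh of the signal to leave with one domain, a fifth with the sandwich, and nearly a third with the dimer. Make sure the membrane-to-cytosol ratio goes up too, and use a membrane marker to rule out shape changes.

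Then ask what you are detecting. Recruit Rac and Rho activators instead, and test binding to constitutively active GTPases held in the nucleus, or on mitochondria if your sensor cannot enter it. The dimer is your first choice for signal, but it can bind overexpressed active Rac1, so use an N-WASP CRIB sandwich if that distinction is crucial. Don't assume either separates Cdc42 from its closest relatives. Whenever you change the linker, tag or cell type, check the baseline and response again.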